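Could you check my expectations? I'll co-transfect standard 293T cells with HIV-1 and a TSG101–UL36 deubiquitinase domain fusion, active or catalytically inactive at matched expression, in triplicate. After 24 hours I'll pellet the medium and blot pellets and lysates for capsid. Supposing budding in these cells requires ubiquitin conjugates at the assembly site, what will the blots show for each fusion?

I start with where the enzyme ends up. Gag recruits TSG101 through the PTAP motif in p6, so the fusion should bring the deubiquitinase to assembling particles. If budding needs ubiquitin conjugates there, removing them should leave buds stalled at the membrane.

My first question is whether endogenous TSG101 or the ALIX route could hide that effect. They would have to support most of the normal release despite the fusion. But the transfected protein should compete well for ESCRT-I partners, and each bud offers many PTAP sites, so few buds should escape the enzyme. ALIX ordinarily provides only weak backup in 293T cells and would be working at the same ubiquitin-depleted site. I would expect some residual release, but not enough to conceal the block.

I also wonder whether excess TSG101, or the added bulk, could inhibit budding without any catalysis. High TSG101 expression can do that, but it would have to suppress release almost completely to erase the difference between the fusions. That seems unlikely at a moderate dose, and the inactive fusion at matched expression carries the same burden. A virus-plus-empty-vector well would show the size of any shared effect.

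So I expect the active fusion to give much less capsid p24 in the pellet, while the inactive fusion gives a strong band, near normal or modestly reduced. Both lysates should contain plenty of Gag. With the active fusion, cell-associated Gag should be similar or increased, probably with the incomplete processing typical of a late budding defect: more p25 (CA-SP1) relative to p24, if the gel resolves them, and perhaps more p41. Release efficiency, measured as pellet capsid divided by total Gag signal in pellet and lysate, should be clearly lower with the active enzyme.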